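A microscopist who sees clumps of huntingtin protein stained as rings naturally assumes that their centres are empty or impenetrable. Another antibody, however, can fill those centres. The first antibody's site is probably less available inside, for reasons that remain unknown.

In fixed brain, staining for the reporter GFP can likewise favour neurons and miss the supporting astrocytes that also express it. Heating the sections brings these cells into view, probably by exposing sites that fixation hid. Both stains can report accessibility when the observer wants quantity.

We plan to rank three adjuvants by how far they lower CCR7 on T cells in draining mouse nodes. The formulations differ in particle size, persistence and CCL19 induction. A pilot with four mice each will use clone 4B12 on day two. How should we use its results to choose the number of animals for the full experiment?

The calculation will inherit whatever a single antibody reports from unlike tissues. Unequal concealment of its site creates a consistent error, which replication only makes more convincing. Cells from the most chemokine-rich nodes correspond to the dark centres and faint astrocytes, so we might size the experiment to detect receptor loss that never occurs.

CCL19 sitting on CCR7 can reduce 4B12 binding. Not every laboratory finds this, so build the check into the pilot. Heat would ruin live cells; instead, split every mouse's suspension between a mock wash and ice-cold 0.2 M acetic acid with 0.5 M NaCl, trying 15–60 seconds. Neutralise immediately, wash twice and stain. Provided viability and control staining survive, calculate animal numbers from the differences and variation among acid-washed samples, counting each mouse once.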